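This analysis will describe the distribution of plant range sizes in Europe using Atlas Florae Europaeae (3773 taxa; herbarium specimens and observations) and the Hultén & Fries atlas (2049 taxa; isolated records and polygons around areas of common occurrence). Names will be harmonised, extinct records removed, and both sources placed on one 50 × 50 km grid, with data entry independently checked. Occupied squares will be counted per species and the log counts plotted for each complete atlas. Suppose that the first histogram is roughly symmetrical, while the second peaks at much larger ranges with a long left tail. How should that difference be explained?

The obvious reading is that the atlases contain different kinds of species. Atlas Florae Europaeae works through the flora family by family across the whole continent, so it includes many narrow Mediterranean and mountain endemics alongside widespread plants. That mixture can readily give a roughly symmetrical histogram of log range size. Hultén & Fries covers north European plants, most of which spread over large areas after the last glaciation. Their counts should pile up near the ceiling set by the number of squares in Europe, with the few restricted species forming a long left tail.

The mapping method could undo this reading if it produced the same pattern by itself. A polygon fills in squares where a species is absent or unrecorded, while an occurrence map leaves gaps in poorly surveyed regions. Both effects favour larger counts in Hultén & Fries, and a common grid does not remove them.

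The question is how far they could move the histogram. As a rough allowance, even doubling a widespread species' count would shift it only 0.3 units on a log10 axis spanning more than three units. By contrast, a southern endemic occupying ten squares and a northern plant occupying a thousand lie two units apart. Hultén & Fries also shows isolated occurrences as points, so filling applies mainly where a plant is already common. It cannot plausibly turn a large body of local endemics into continental species. Those endemics are mostly missing from that atlas altogether. Plotting the taxa shared by both sources will show the size of the mapping offset, and both versions should then lean towards large ranges.

The species-coverage explanation therefore holds. Drawn ranges may nudge the second peak upwards, but its position and left tail mainly reflect a northern flora dominated by widespread plants, with Europe's restricted southern species largely excluded.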